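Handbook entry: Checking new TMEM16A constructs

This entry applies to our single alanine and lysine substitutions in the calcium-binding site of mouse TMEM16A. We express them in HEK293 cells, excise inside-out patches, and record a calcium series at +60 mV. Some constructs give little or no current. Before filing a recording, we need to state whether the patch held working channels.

1. Choose cadmium as the positive control, because these mutations affect it least. Although about a thousand times less potent than calcium on wildtype, it can open mutants that ignore 10 mM calcium or strontium, two hard ions that suffer from the same substitutions. No engineered cysteine is needed.
2. Make 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2. Leave out chelators, which bind cadmium. Even wildtype barely responds to 100 µM.
3. Titrate wildtype and the weakest constructs from 10 µM to 10 mM to confirm the dose. A curve that never levels off gives only a lower bound on the EC50.
4. Apply cadmium after the calcium series, so that it cannot disturb those measurements.
5. Confirm reversal on washing and no response in untransfected patches, to exclude leak and background.
6. File a cadmium-only response as "working channels, impaired calcium activation," without assuming that the current is maximal. File no response as "inconclusive," because rundown can also silence a patch.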